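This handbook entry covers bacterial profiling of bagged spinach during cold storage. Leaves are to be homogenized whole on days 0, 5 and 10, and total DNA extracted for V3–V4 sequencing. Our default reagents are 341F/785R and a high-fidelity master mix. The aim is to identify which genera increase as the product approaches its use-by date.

Whole-leaf homogenate is rich in chloroplast DNA, so expect it to swamp the default primers. A terminal primer mismatch nearly eliminates chloroplast reads in grapevine galls, but needs confirming in spinach.

1. Align against spinach organelle rRNA genes and select a reverse primer whose 3′ base matches bacteria but not chloroplast. Expect mitochondria to persist.
2. Specify one phosphorothioate bond between the final two bases, or use Taq, because proofreading can erase mismatches. These safeguards are proven on other templates.
3. Check SILVA coverage, permitting five mismatches but none in the last five bases, since target taxa may drop out.
4. Sequence three extracts and a blank with both pairs under identical PCR conditions, because results vary between laboratories. Tally bacteria and each organelle separately.

Why does suppression occur? Hindered extension is the likely explanation. Yet in grapevine it works with a proofreading mix and apparently no protection, which is unexplained. The pilot cannot settle the mechanism, and the steps stay the same either way. Adopt the primer if chloroplast nearly disappears and your targets are covered.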